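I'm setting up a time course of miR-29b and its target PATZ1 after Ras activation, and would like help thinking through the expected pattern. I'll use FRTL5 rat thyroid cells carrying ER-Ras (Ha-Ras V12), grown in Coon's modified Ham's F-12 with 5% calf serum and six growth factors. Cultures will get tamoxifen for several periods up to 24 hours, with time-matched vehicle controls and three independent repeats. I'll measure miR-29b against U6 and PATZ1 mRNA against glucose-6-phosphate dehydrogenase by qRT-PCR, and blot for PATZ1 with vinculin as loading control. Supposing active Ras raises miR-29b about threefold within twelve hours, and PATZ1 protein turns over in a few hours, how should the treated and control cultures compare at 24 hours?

ER-Ras is made continuously but held inactive until ligand binds its oestrogen receptor domain, after which Ras signalling builds over hours. As miR-29b accumulates, it guides Argonaute complexes to PATZ1 mRNA, reducing translation and promoting decay. The protein then falls at a rate set by its own turnover.

The main question is whether 24 hours leaves enough time for that last step. With miR-29b up threefold by twelve hours and a PATZ1 half-life of, say, three to four hours, the remaining twelve hours allow roughly three to four half-lives. The protein would have moved about 90% of the way to its new steady level, so the delay should not hide the effect. Serum and growth factors are common to both arms, and your time-matched vehicle controls account for drift during culture.

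At 24 hours, treated cultures should therefore have about threefold more miR-29b relative to U6, assuming the induction holds, and a weaker PATZ1 band relative to vinculin. PATZ1 mRNA should also be lower, although it may fall less than the protein because translation is repressed as well. Expect a partial reduction, perhaps a third to a half at the protein level as a rough guide, since a threefold rise in a microRNA does not imply a threefold fall in its target. Vehicle cultures should stay near baseline, while the treated series shows miR-29b rising first and PATZ1 declining behind it.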